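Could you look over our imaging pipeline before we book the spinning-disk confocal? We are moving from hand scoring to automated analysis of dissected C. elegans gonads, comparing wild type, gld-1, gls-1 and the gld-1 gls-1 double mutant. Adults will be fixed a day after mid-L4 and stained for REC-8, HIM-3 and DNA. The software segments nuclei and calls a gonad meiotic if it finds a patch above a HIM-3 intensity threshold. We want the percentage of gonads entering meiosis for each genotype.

Add a phospho-specific SUN-1 (pSUN-1) antibody, and remove HIM-3 as a requirement for a positive call. Germ cells in gld-1 gls-1 enter meiosis without detectable HIM-3, so your software could report a complete block where essentially every gonad shows entry. Lowering the threshold will not fix that.

Have the pipeline work proximally from the distal tip to find where nucleoplasmic REC-8 falls sharply and nuclei become crescent-shaped. Allow for residual REC-8 on chromosomes. Call the gonad positive if a zone of nuclei beyond that boundary has pSUN-1 at the nuclear envelope. Reject isolated stained nuclei, which may be dividing. Call it negative only if nucleoplasmic REC-8 persists throughout, with neither crescents nor meiotic staining, and send conflicting calls for inspection by eye.

Include wild type to check the antibodies, gld-3 nos-3 as a negative control, and GLH-2 staining to check penetration. None of these shows that a mutant lacking RNA regulators still makes your marker, so let agreement among independent readouts decide. Report the markers used beside each percentage.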